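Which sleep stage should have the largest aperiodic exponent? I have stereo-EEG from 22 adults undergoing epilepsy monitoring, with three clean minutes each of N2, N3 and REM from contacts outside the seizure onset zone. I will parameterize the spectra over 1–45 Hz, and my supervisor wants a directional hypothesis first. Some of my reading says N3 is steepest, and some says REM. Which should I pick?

Intracranial sleep spectra bend, and what mainly changes between stages is where they bend. So pick neither. Fit log10 P = b − log10(k + f^χ) plus peaks, and expect nearly the same χ in N2, N3 and REM. The rankings you read describe straight lines, broadband for N3 and 30–45 Hz for REM, and neither carries over to χ. Make knee frequency, k^(1/χ), your primary outcome, and predict that it is lowest in N3. The evidence is exploratory, so test exponent similarity against an equivalence margin chosen beforehand.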